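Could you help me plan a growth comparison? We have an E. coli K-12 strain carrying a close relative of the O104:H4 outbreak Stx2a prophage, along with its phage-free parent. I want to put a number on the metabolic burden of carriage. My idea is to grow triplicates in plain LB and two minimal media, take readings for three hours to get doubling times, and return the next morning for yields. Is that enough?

The usual approach pairs an early growth rate with an overnight yield, but it misses any cells that grow and then lyse in between. In LB, expect your lysogen to keep pace with its parent, peak as stationary phase begins, and fall to roughly 10-30% of the parent's final OD. Prophage induction is the likely cause, even with no inducer added.

Record all 24 hours, starting with a pilot to locate the decline. Report doubling time, peak OD, final OD, and fractional loss, 1 − final/peak.

For each medium, run qPCR on the exponential starter and final whole culture. Calculate ΔCt = Ct(phage) − Ct(chromosomal reference), then ΔΔCt = ΔCt(final) − ΔCt(starter). The copy ratio has risen by 2^(−ΔΔCt).

Falling OD with a large rise supports induction. Minimal-medium defects that do not track the rise support a separate metabolic burden. Finish with colony PCR to confirm that survivors retain the prophage.

Your pilot matters because this forecast rests on limited, indirect evidence. It does not cover all Stx2a phages, and uninduced 933W lysogens can release no detectable phage.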